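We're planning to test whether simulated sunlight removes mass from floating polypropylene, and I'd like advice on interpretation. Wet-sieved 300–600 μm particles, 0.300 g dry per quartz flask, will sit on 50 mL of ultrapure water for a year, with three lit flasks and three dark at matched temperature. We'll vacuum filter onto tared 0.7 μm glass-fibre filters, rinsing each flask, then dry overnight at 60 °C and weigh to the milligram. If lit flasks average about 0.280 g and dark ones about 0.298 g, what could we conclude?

You could conclude that simulated sunlight removed about 18 mg, or roughly 6%, of the recoverable polypropylene over the year, provided the individual flasks cluster reasonably around those means.

The natural question is whether particles left on the glass or lost in filtering could produce that difference. Your dark flasks go through the same rinsing, filtering, drying and weighing, and they come back only 2 mg short, so ordinary handling costs under 1%. To explain the result, the lit flasks would have to lose about ten times as much in handling. Weathering can change how particles wet and stick, but a 450 μm particle weighs roughly 0.04 mg, so 18 mg amounts to around 400 visible grains left behind in each rinsed flask. Smaller fragments that broke off would mostly be rinsed across and caught on the filter. Weighing error of a milligram or two is also far too small, so recovery is not a plausible explanation for the gap.

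The result makes chemical sense as well. Polypropylene does not hydrolyse or take up appreciable water, and the matched temperature rules out heating as the cause. Under ultraviolet light, trace impurities and hydroperoxides initiate oxidation and chain scission, producing soluble organic compounds, volatile products and carbon dioxide.

What you measure is the net loss of material retained by a nominal 0.7 μm filter. It includes those products and any fragments fine enough to pass, so it should not be called complete mineralisation. Oxygen incorporated into the remaining plastic adds weight, which means that the fraction of carbon lost may be somewhat higher than 6%.

Report the three masses in each group and the difference with its confidence interval, as light-driven mass loss for this material, particle size and lamp exposure.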